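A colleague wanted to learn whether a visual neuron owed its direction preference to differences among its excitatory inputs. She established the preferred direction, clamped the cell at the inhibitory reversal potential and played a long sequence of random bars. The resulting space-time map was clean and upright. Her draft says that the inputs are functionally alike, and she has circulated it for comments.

Measure the receptive fields of single inputs, in both space and time, before making this claim. An upright map argues against a kinetic gradient. However, equally fast inputs can generate almost as much selectivity if they vary in size, orientation or surround, and the clamped current blends those features together.

Image glutamate in terminal-sized regions while replaying the bars at several orientations. Average each region's response by bar position and delay, then extract its time course, half-maximum width, long axis and surround. Regress these on location along the preferred axis, allowing for cell and animal. Fields that widen toward the side where preferred motion leaves, for instance, would suggest a size mechanism.

Next, check that the summed fitted fields predict motion responses withheld from fitting. Make each property uniform in turn and see how much selectivity is lost.

The concern comes from simulations, and how often it applies in tissue is unknown. For now, the draft can say only that no kinetic gradient was detected. Inhibition needs its own test.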